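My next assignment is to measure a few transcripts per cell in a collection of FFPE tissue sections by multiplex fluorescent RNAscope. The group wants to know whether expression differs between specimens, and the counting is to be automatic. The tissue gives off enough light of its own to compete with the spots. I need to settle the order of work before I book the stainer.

My instinct is to photobleach first, while there are no probes to damage. But bleaching before hybridization gives inferior staining, even if the evidence is only word of mouth. Bleaching last could destroy my dyes.

So I'll stop after AMP3, rinse in PBS and lay the slides in a clear dish with 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. They get 30 minutes on a white lightbox, thorough rinses in sterile deionized water and wash buffer, then HRP and fluorophores.

That yields countable spots in automated runs on human kidney tumors. I can't assume the same for other tissues, or that all the signal remains. I'll compare adjacent bleached and unbleached sections at fixed settings, looking for less background, clean dapB and unchanged POLR2A counts after subtracting dapB.

Why would going early hurt? The cause hasn't been identified. RNA breakdown in alkali is one guess, and oxidation or too much processing alongside retrieval and protease are others. None changes my plan, so I'll book a run with a pause between AMP3 and HRP.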